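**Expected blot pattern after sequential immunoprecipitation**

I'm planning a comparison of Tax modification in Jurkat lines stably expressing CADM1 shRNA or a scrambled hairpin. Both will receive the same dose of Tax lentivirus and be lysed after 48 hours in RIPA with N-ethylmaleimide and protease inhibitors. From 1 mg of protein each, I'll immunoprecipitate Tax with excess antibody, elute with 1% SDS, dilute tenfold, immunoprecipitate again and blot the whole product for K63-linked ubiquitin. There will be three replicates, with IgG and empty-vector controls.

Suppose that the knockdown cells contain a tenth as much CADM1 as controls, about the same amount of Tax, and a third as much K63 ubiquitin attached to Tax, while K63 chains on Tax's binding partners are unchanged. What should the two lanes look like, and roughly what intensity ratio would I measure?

The signal depends on which ubiquitin survives both immunoprecipitations. N-ethylmaleimide inhibits the cysteine deubiquitinases that would otherwise strip chains during lysis. The first precipitation collects Tax with any partners that remain bound in RIPA, and 1% SDS then disrupts those associations while leaving covalently attached ubiquitin in place. Dilution to 0.1% SDS allows Tax to be captured again.

The main risk is that ubiquitinated partners survive or rebind, adding the same background to both lanes and pulling the ratio towards one. If that background equalled the control's Tax-linked signal, the measured ratio would be two thirds. Even background at a tenth of that signal would only raise it to about 0.39. Substantial carryover is unlikely after SDS denaturation and a second round of washing, particularly if the elution is heated.

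Recovery will also be incomplete, and losses would matter if they differed between samples. However, both contain similar amounts of Tax, antibody is in excess and handling is identical, so proportional losses should largely cancel. Reprobing for Tax would confirm comparable recovery.

Both lanes should therefore show a smear or ladder above the position of unmodified Tax, which runs at about 40 kDa. Because a linkage-specific antibody needs at least two joined ubiquitins, the signal should begin at roughly 55 to 60 kDa and extend upwards. The knockdown smear should be clearly fainter, with a knockdown-to-control ratio of roughly 0.33 when integrated within the linear range of detection and excluding any antibody heavy-chain band. The IgG and empty-vector lanes should lack the smear. The tenfold fall in CADM1 does not set the ratio, since the blot reports the threefold fall in K63 ubiquitin on Tax.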